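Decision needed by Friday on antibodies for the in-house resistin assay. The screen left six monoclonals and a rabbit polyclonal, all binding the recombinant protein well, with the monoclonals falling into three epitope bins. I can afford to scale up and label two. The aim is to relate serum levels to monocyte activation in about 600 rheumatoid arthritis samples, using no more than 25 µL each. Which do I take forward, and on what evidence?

Take the two monoclonals from different bins that best measure native resistin in patient serum. Resistin forms several oligomers, so recombinant binding can mislead. Before Friday:

1. Biotinylate small amounts and test cross-bin pairs in both orientations on pooled patient serum diluted tenfold.
2. Check the best three pairs in about eight sera for parallel dilution and 80 to 120% spike recovery.
3. Include sera high in rheumatoid factor, with and without heterophile blocker. Reject pairs with persistent interference, which could fake a correlation with monocyte activation.
4. If possible, assay size exclusion fractions of serum, favouring the pair that sees all the forms, since their activity may differ.

Use the polyclonal for detection only if no monoclonal pair passes and one lot will cover all 600 samples.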